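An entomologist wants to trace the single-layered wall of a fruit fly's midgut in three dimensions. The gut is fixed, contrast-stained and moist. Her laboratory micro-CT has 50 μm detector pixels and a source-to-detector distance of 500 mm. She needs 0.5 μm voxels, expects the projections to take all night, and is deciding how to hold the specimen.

Source-to-specimen distance equals detector distance times voxel size divided by pixel size: 500 × 0.5/50 = 5 mm. Hours at that distance bring radiant heating, which can deform thin walls. Reconstruction assumes constant shape, so deformation becomes blur that realignment cannot remove.

The mount must therefore reflect heat yet transmit X-rays. Wrap a few layers of reflective Mylar around a 4 mm straw holding the gut in set cocoa butter. That crystalline support appears smooth, probably because its attenuation barely varies. The shielding benefit remains unquantified, so scan a spare wrapped, then unwrapped.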